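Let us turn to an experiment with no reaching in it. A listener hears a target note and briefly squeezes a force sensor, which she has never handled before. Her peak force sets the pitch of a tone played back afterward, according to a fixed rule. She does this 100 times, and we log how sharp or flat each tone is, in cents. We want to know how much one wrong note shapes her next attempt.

These numbers are produced by someone who begins with a guess about how force becomes pitch. If her guess is off, she plays a string of notes that are all badly sharp or all badly flat. Only once she knows the instrument do the errors mainly reflect her own variability, and her response to that variability is what we came to measure.

You might be tempted to regress across all 100 notes. But extreme values have the most leverage, so that opening string would lower the rate. Two listeners who correct identically could score differently just because one guessed better. A constant-rate state-space model offers no automatic escape, since the same early errors drive its estimate.

So work from the end, one listener at a time. First, fit her last ten signed errors with an intercept-only regression using bisquare weights, which gives a robust mean. Second, write down the width of its 95% confidence interval, which for n notes is 2·t(0.975, n−1) times the standard error. Third, bring in the preceding note and refit, repeating until you reach note one. Fourth, pick the window where that width was least. This works because stable notes usually add precision, whereas notes from the learning period spoil it. Fifth, inside that window, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is pitch error. Finally, report −b1, its interval and which notes you used.

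Now draw the series and shade the window. You always get a winner, even from someone who never mastered the sensor, so look for level errors around zero and distrust a very short stretch. The evidence for this rule is chiefly simulated, so see for yourself whether starting a little later changes the answer.

Remember, too, that independent noise yields a rate near one. Compare her value with her shuffled steady-state errors, and do not call it a literal fraction corrected. And if you slip in surprise pitch shifts, learning restarts and this procedure no longer applies.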